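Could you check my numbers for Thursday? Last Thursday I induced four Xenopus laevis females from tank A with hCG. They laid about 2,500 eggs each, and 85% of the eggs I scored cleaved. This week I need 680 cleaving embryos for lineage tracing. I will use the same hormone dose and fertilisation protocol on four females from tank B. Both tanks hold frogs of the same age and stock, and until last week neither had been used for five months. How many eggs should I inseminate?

Most people would divide the target by last week's cleavage proportion, and that is right here. A lower proportion is worth planning for when the same females are induced again after seven days: they lay about as many eggs, but these may cleave at only about two-thirds of the earlier rate. Your tank B females did not ovulate last week, so that adjustment does not apply. Inseminate 680 / 0.85 = 800 eggs, plus your usual margin. Keep the clutches separate and check cleavage early, because individual frogs vary widely.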